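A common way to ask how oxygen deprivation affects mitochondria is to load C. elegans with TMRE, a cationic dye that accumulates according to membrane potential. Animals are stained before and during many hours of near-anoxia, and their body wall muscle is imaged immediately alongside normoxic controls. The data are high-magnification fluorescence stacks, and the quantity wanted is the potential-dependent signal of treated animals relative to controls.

Start with the sources of light. A pixel contains background plus dye held by polarized mitochondria. Severe hypoxia adds another source, because mitochondrial proteins aggregate, in wild-type animals too, and TMRE stains the aggregates as puncta. Whether that staining depends on potential is unknown.

After background subtraction, let ordinary mitochondrial pixels have brightness M. Let puncta fill a fraction f of the mask at brightness rM. Then:

Mean = (1 − f)M + frM = M[1 + f(r − 1)].

In normoxia f is near zero, so dividing by controls does not cancel the extra factor. Suppose f were 0.125 and r were 3. The factor would be 1.25, and a true fall to 80% of control would read as no change. Brightness thresholds and maximum projections make matters worse by favoring puncta. Recovering M means bringing f toward zero, which dictates the procedure.

1. Puncta must be distinguishable, so collect unsaturated stacks that resolve them within mitochondria.
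2. The equation assumes no offset, so subtract a constant background from matched unstained animals and measure single in-focus slices.
3. M must include dim mitochondria, so segment permissively, ideally using a potential-independent marker.
4. To locate the pixels making up f, detect compact spots brighter than their adjoining mitochondrion. Fit size, roundness and local contrast to blinded annotations, then hold them fixed across groups.
5. Light spreads, so dilate each spot by about one optical resolution width before removing it.
6. Missed spots leave a bright tail, so use each worm's median remaining intensity, normalized to same-day normoxic controls.
7. Aggregation is a separate outcome, so report puncta per field, counted on projections, and excluded area fraction.

The algebra gives the expected direction of the bias, but its real size is unmeasured. Inspect overlays, vary the detection settings and compare results with and without exclusion. Use an aggregate reporter to check that polarized fragments are spared, and confirm that FCCP collapses the retained signal, noting whether puncta remain.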